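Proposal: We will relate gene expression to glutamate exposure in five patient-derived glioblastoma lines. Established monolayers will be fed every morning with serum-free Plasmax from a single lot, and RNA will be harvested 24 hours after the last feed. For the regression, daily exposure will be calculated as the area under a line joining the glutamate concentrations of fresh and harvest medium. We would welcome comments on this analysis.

Review: Variation between batches of medium would be the usual objection, but the single lot disposes of it. My concern is the straight line drawn across an interval in which nothing is observed. Two endpoints cannot show when a change occurred, and a short episode may be long over by the second. Larval feeds illustrate this: they heat spontaneously on different schedules, so boxes with matching final temperatures can have had very different histories.

The unseen history here is the morning after feeding. A line from 100 µM to zero gives 1,200 µM·hours, whereas the same fall completed in three hours gives about 150. You could overstate exposure eightfold, assign every line the same value, and attribute to glutamate the expression pattern of cells that had long been without it.

That faster fall is realistic. Monolayers of this kind can deplete Plasmax's glutamate in about three hours, making each feed a pulse followed by some 21 hours near zero. The harvest sample then shows only that the supply was used. Because laboratories disagree, please verify this at your own density and volume, sampling at 0, 0.5, 1, 2, 3, 6 and 24 hours alongside cell-free wells. Calculate exposure from that curve, and any uptake rate from its early slope. If depletion is rapid, add an RNA harvest while glutamate is still present.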